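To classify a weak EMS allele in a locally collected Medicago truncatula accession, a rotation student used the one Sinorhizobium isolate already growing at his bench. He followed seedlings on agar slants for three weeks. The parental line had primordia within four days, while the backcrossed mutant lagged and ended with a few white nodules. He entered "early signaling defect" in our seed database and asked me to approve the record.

I would hold the label, because we do not know how well that isolate suits this accession. An indifferent partner may push a weak allele's apparent failure earlier, and prompt primordia on the parent do not prove compatibility. Support for this comes from very limited material, so he should check it in his own accession.

He should first grow the parent under low nitrogen with several strains, including his isolate and WSM419, plus uninoculated controls, and rank the strains by shoot dry weight. Next comes the essential experiment, in which mutant and parent each receive his isolate or a top-ranked alternative, simultaneously and at the same density.

Using marked bacteria, he can score curls and threads near day 3. Separate counts of primordia, white nodules and pink nodules near days 4, 10 and 18 will let him test for a genotype-by-strain interaction. Any pink nodules need fixation assays and sectioning before he calls them normal.

I will approve a stage for defects that appear with both partners. Meanwhile, the entry should name the isolate and read "primordia delayed, compatibility unknown, stage unassigned."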